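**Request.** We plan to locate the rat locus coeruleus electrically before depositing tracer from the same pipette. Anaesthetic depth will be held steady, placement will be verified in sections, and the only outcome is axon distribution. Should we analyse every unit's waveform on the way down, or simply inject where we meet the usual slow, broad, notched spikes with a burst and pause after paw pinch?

**Reply.** People usually worry that fluctuating anaesthesia will change the firing, but you are holding it steady. What caught my eye was your reliance on a classic signature, since that passes over cells that belong but look different. In nearby A7, putative noradrenergic spikes can be unnotched and of ordinary width. For a census there, I would look for a proportionally late trough, with onset-to-trough time over onset-to-zero-crossing time above about 1.7.

You may pass over some noradrenergic cells too. However, that biases a result only when the accepted cells are counted or taken to represent the rest. Yours are just signposts to a compact nucleus, and tracer uptake doesn't depend on which neurons you recognised. Use the familiar spikes and pinch response, and inject as usual.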